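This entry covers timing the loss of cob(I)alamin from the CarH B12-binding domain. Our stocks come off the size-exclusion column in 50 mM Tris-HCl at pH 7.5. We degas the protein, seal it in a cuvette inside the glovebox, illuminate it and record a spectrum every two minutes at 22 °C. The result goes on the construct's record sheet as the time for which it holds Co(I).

1. Exchange the protein thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Even without oxygen, CarH-bound Co(I) turns into Co(II) faster in Tris, where you should expect to lose it in about an hour. Tenfold dilution is inadequate because it leaves 5 mM Tris.
2. Run a Tris sample alongside, matching pH, ionic strength, temperature, degassing and illumination. Replicates in one buffer share its influence, so their agreement cannot expose it.
3. Follow Co(I) at 388 nm and Co(II) at 475 nm. Fit exponential traces to A(t) = A∞ + ΔA·exp(−kt), and calculate the half-life as ln(2)/k.
4. If the rates differ, add Tris back to a phosphate sample. A rate that climbs with concentration implicates Tris or something it carries.
5. Freeze aliquots at intervals for EPR. Co(I) is silent, so a growing Co(II) signal confirms the product.
6. Record the buffer, concentration, pH and temperature with each half-life. Mark the phosphate value as a lower bound, because phosphate is only presumed to be more inert.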